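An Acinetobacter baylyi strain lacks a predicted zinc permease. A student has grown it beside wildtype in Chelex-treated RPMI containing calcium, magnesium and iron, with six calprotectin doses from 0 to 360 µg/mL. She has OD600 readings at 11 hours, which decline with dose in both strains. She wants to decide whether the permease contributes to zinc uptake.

Each reading reflects whichever nutrient runs short first. Calprotectin withholds manganese as well as zinc, and a zinc permease relieves only one shortage. Manganese starvation can therefore pull wildtype down to the mutant's level. It follows that zinc must be the sole limit.

The top dose binds 360/24 = 15 µM manganese. She should repeat the main series with 25 µM manganese and no added zinc, looking for a mutant deficit that zinc reverses. Findings vary among labs, so she should first verify that both strains grow well in this medium without calprotectin.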